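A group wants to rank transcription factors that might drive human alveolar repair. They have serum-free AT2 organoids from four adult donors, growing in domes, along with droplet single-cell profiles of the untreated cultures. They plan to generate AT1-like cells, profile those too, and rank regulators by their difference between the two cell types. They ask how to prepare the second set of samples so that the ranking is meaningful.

Induce with a LATS inhibitor while retaining the complete expansion medium. This follows from how a cell enters the dataset:

Usable AT1-like cells = cells grown × fraction induced × fraction released alive and single × fraction captured.

Conventional withdrawal of Wnt activators and growth factors, plus inhibitor, favors the second term. However, adult organoids can become small, vacuolated and hard to separate, reducing the first and third. Survivors may carry injury transcripts, pushing stress regulators up the ranking.

AGER induction does not require withdrawal, so that cost is avoidable. After ten days of expansion, add TRULI, provisionally 10 µM, for seven days, feeding every two to three. Digest in TrypLE at 37°C, pipetting and inspecting every four minutes for up to thirty, then quench cold.

AT2 cells remain, so identify the AGER-positive population before ranking. It is largely transitional, and the ranking will mainly describe that stage.

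The survival advantage is inferred from appearance, growth and handling. Check the product directly by counting live AGER-positive singlets from spare domes, especially if your medium uses EGF instead of heregulin-1.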